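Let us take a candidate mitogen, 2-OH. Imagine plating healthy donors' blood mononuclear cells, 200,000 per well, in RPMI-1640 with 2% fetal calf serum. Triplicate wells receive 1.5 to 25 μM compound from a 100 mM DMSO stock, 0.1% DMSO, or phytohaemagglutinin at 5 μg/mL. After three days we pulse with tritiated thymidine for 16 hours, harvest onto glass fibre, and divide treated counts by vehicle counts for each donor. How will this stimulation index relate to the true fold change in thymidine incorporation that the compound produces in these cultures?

The ratio holds if counts stay proportional to incorporation and the vehicle represents baseline. Label exhaustion is one possible limit. A typical 1 μCi pulse supplies 2.2 million disintegrations per minute, so even a strong phytohaemagglutinin response of roughly 100,000 cpm uses only about a tenth at ordinary counting efficiency. A modest mitogen would use far less over 16 hours.

Background matters more in the denominator, because resting cells in 2% serum incorporate little. As a rough example, a 30 cpm blank within a vehicle reading of 300 cpm turns a true fivefold increase into 4.6-fold. Serious compression would require vehicle counts close to the blank, which cell-free wells would reveal.

The solvent is also unmatched, since treated wells contain 0.0015 to 0.025% DMSO against 0.1% in controls. A 10% suppression by the vehicle would inflate the index by 11%, but a spurious doubling would require 50% suppression, which is implausible at this generally tolerated concentration.

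The stimulation index should therefore approximate the true fold change in thymidine incorporation during the pulse, with slight compression towards one from background. Subtracting blanks and equalising DMSO would refine the value but are unlikely to change its interpretation.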